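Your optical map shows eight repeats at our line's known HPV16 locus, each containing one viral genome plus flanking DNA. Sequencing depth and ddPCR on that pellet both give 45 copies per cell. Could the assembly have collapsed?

Yes, it could have, especially if no single molecule spans the array. However, the map counts repeats along one allele, whereas 45 is the total per cell, so both may be right. The other 37 copies could lie in a separate virus-only, head-to-tail array, whose two host junctions are easily missed by shallow sequencing. Eight repeats on each of five or six copies of that chromosome segment would also account for it.

The quickest test is to inspect the raw molecules for ones anchored in unique sequence on both sides. If several span the array and each shows eight repeats, that allele is right. If none does, treat eight as unresolved, and suspect collapse if coverage piles up over the repeats. With a 25 kb unit, for example, eight repeats cover 200 kb, but 45 exceed a megabase, far beyond typical molecules of 250 to 300 kb. Even molecules anchored on one side are informative if they show more than eight.

Next, use the existing sequencing to compare depth over the virus, the host DNA within the repeat, and the sequence just outside it. If the repeated host segment is also about 45 copies above background, most missing copies probably belong to this unit, whether in a longer array, duplicated chromosomes or extrachromosomal circles. If it is nearer eight, look for a virus-only array, another integration or episomes. Optical mapping can miss these because an 8 kb genome carries few or no labels and small circles fall below the size cutoff. Check too that both estimates of 45 use the line's actual ploidy.

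To divide up the copies, run an HPV Southern blot on the same passage, with a noncutting enzyme to detect episomes and another that cuts the virus once. If only eight copies alternate with host DNA, the single cutter's junction bands should hold about a fifth of the signal, with head-to-tail copies at 7.9 kb.

If doubt remains, I'd do metaphase FISH with HPV16 and flanking probes on about 20 spreads. One very bright shared signal fits collapse or two neighboring arrays, which fiber-FISH can distinguish. Several similar signals indicate duplication, and signals off the chromosomes indicate circles. Virus at an unrelated site means a second integration. Ultra-long nanopore reads are the fallback for internal structure, though they may not span the array either.

Meanwhile, report about 45 copies per cell, with eight repeats assembled at this locus and the rest unassigned.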